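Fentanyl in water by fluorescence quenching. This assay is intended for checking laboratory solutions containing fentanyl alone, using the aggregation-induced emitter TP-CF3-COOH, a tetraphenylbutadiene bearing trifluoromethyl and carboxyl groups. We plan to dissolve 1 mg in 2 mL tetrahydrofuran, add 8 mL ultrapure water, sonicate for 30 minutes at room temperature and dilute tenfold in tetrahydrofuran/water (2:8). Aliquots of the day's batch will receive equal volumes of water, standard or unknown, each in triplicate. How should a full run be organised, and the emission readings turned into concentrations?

Your signal comes from aggregates, so the run needs to keep them alike in every tube. Sonication could change their size or, less plausibly in a room-temperature bath, damage a little dye. However, it happens before the batch is divided, so blanks, standards and unknowns inherit the same brightness, and that day's calibration absorbs it. Only continued drift comparable to your smallest quenching signal would matter, and interspersed blanks will show that. Adding aqueous sample also dilutes the dye and raises the water fraction, but your equal volumes make this the same throughout.

Prepare one batch of the 10 mg/L working suspension, let it reach room temperature and keep it capped and shaded. Mix gently before dispensing into glass tubes. Set up triplicates of water blanks, six to eight standards spanning the expected range, an independently prepared check standard and the unknowns, using a small fixed addition such as 100 µL into 2.9 mL. Stagger additions so that each tube has the same incubation, chosen from a short time course. Read in a capped quartz cuvette at fixed settings, using the probe's excitation and emission maxima, and spread the water blanks through the run. Include a dye-free solvent blank.

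To get concentrations, subtract the solvent blank from every reading, call the mean water-blank signal F0, and plot F0/F − 1 against standard concentration. Fit the linear region, then calculate each unknown as its F0/F − 1, minus the intercept, divided by the slope. If the plot bends, use a smooth empirical calibration within the standards' range. Plotting the standards' concentrations before addition gives the unknowns directly, with correction needed only for any prior dilution. Dilute and repeat anything above range, and estimate detection and quantification limits as roughly three and ten times the standard deviation of the blank response divided by the slope. With a fresh curve for each batch, your plan should work as it stands.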